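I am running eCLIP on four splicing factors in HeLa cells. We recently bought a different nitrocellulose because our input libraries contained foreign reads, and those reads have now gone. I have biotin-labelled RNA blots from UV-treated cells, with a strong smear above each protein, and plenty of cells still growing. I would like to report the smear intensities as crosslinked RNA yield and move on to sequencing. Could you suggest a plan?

First add a no-UV lane for each factor. Nitrocellulose can hold RNA that was never crosslinked, so the smear may overstate your yield. Expect a little under a tenth to be background, and occasionally a fifth or more. Losing the foreign reads does not settle this, because a cleaner product can retain more sample RNA.

1. Immunoprecipitate from equal amounts of irradiated and untreated cells, and ligate biotinylated cytidine to the RNA.
2. Split each pair between the old and new membranes.
3. Measure the region you would excise at one unsaturated exposure, subtracting local background.
4. Divide the UV signal by the no-UV signal. The reciprocal approximates the UV-independent share.
5. Investigate ratios below about five. No-UV signal that falls on the other product implicates the membrane, while two weak lanes suggest poor crosslinking or recovery.

These figures are guides based on few products. Before rejecting a membrane, make libraries on both and compare peak enrichment over size-matched input. Retention generally changes this little. If the membranes agree as closely as replicates do, keep your new one.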